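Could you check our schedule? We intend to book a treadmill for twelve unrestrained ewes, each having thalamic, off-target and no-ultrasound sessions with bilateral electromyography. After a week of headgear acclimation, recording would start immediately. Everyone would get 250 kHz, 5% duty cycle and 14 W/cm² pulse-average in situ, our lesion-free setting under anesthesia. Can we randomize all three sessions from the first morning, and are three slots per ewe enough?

Your timetable assumes that a dose acceptable during anesthesia will be acceptable without it. Lack of injury doesn't show that, because an anesthetized animal has little means of objecting. When tolerance is first discovered during data collection, doses get changed midway and the early sessions no longer match the later ones.

At your intensity, most ewes will probably shake their heads or make sudden movements. We don't know why, and familiarity with the headgear doesn't prevent it. You could lose the opening sessions, or end up comparing a strong off-target exposure with a weaker thalamic one. The thalamic effect is only about a 2–4% fall in muscle amplitude, so there is little room for such noise.

Book a fourth slot per ewe, ahead of the randomized three, to find what she tolerates awake. Apply about ten seconds of your pulsing, and after any reaction reduce the intensity and retest until she is undisturbed. Expect around a third of the anesthetized setting, roughly 5 W/cm², and allow time for an occasional ewe to need nearer a tenth. Suppression is still detectable at tolerated doses. Record each final value, assign it to both of that ewe's ultrasound sessions, and only then begin the randomized series.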